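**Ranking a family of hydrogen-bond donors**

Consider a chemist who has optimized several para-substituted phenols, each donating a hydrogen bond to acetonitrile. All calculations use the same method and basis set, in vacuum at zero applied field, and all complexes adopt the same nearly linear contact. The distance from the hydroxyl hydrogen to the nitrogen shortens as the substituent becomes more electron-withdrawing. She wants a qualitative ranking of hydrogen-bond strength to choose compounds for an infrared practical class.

Contact distances can mislead when a strong external field is being varied. The field may deepen binding while the distance barely changes, and strength must then be calculated against monomers in that same field. These complexes were computed with no applied field. They also share an acceptor, a donor group and a binding geometry, which is where the familiar relation between shorter and stronger hydrogen bonds works well.

The chemist can therefore rank them by distance in the ordinary way. She should confirm that each geometry is a minimum with no imaginary frequencies, list the hydrogen-to-nitrogen distances from shortest to longest, and read that order as strongest to weakest. Nearly identical distances should count as ties. The trend makes chemical sense, since withdrawing electron density makes the hydroxyl group a better donor.

For the class, she should choose compounds well separated in the ranking. The stronger donors should show larger drops in hydroxyl stretching frequency on complexation. If numerical binding energies are wanted later, ordinary field-free monomers are the correct references.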